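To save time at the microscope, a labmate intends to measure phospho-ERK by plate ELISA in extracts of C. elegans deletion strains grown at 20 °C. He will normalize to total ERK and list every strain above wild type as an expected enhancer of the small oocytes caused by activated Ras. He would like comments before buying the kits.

The amount of phosphorylated ERK and the pathway's effect on a tissue can move in opposite directions. An rskn-1 deletion adds phospho-ERK in the gonad loop, yet suppresses the small oocytes of let-60(ga89ts) at 25 °C and increases oocyte size in mpk-1(ga111ts) at 20 °C. Whether RSKN-1 acts on oocytes within the pathway or alongside it, listing that strain as an enhancer would be wrong.

The essential addition is to cross each candidate into both of those backgrounds. He should measure oocytes alongside the single mutants at 20 °C and a full 24 hours after transferring mid-L4s to 25 °C. Staying at 20 °C would miss the suppression of Ras by rskn-1 entirely.

Extracts also conceal where signal lies, so candidates need gonad staining, scored in early pachytene, midpachytene, loop and proximal oocytes. He should avoid lip-1 as a positive control, because its reported effect varies in direction between labs. Any claim about kinase activity needs a substrate readout, such as phospho-S325 of HTP-1.

I recommend buying the kits for preliminary screening and compiling the enhancer list from the double mutants.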